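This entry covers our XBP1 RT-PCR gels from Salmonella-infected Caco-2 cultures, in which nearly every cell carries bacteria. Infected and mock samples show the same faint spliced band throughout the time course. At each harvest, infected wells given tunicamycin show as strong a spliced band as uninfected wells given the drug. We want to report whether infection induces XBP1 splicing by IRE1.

The spliced band forms when IRE1 cuts the transcript and RTCB seals it. When infection depletes RTCB, cutting can go unseen. Here, infected cells splice normally under tunicamycin, so read the gel as usual.

1. **Divide the spliced signal by spliced plus unspliced signal.** This corrects for loading.
2. **Compare with time-matched mock across replicates.** Their scatter sets your threshold.
3. **Check the tunicamycin lanes in each repeat.** Laboratories get differing results on whether infection impairs splicing.
4. **Report no detectable induction of splicing.** Keep that wording, because kinase signalling is a separate question.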